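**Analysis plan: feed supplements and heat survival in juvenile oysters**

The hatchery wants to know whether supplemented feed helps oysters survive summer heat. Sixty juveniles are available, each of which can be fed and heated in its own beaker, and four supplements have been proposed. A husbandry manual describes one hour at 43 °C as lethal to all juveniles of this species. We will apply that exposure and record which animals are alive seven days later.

**Baseline.** We will trace the manual's claim and count the untreated oysters, n, tested under comparable conditions. If all died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). One animal leaves room for 95% survival, and thirty for 10%. Differences in stock and equipment add uncertainty. If n cannot be found, we will regard the baseline as unverified, even with a slightly hotter bath.

**Group size.** The main design decision is to expect survivors on ordinary feed, because assuming none would make an inert supplement look protective. For 80% power at two-sided 5% significance, each group needs roughly 16p(1 − p)/d² + 2/d animals, where p is the mean of the two survival rates and d is their difference. Against 90% survival with the supplement, control survival of 30% requires about 14 per group, and 50% requires about 26. These rates are planning assumptions, which untreated runs in our bath can check.

**Allocation.** Five groups of twelve would be too small. We will therefore choose one supplement and randomize thirty oysters to it and thirty to ordinary feed. Both groups will be heated together, with beaker positions randomized.

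**Primary analysis.** We will compare the concurrent groups by a two-sided Fisher's exact test and report the counts, the survival difference and its confidence interval. If that interval spans both no effect and a useful benefit, we will state that the trial cannot tell whether the supplement helps.

**Historical data.** Any conclusion that draws on earlier controls must still hold with untreated survival set at their upper limit. Later trials may use fewer controls only if many recent ones have consistently died in this setup.

**Injury.** Survivors in both groups will have gill sections scored on a scale fixed before heating. Normal appearance alone will establish neither protection nor the absence of internal damage.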